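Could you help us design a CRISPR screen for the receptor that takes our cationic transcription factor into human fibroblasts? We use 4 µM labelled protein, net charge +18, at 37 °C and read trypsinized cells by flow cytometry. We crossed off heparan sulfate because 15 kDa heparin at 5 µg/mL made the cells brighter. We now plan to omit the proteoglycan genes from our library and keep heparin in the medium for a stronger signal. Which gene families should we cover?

Keep the proteoglycan and heparan sulfate synthesis genes, because brighter cells do not exclude that route. Your mixture has 5/15 = 0.33 µM chains, or twelve proteins per chain. A chain with about 70 charges holds roughly four. Under those conditions heparin can aggregate the protein and boost uptake, probably by endocytosis, so your screen might select genes for swallowing particles.

1. Titrate first, using 0, 2, 5, 15, 45 and 150 µg/mL. Sites match protein near 15, and competition controls start around 45. Low doses inhibit in some systems, so the crossover has to be measured.

2. Examine protein alone and unfiltered low-dose and high-dose mixtures by dynamic light scattering.

3. Repeat your dose at 4 °C beside cold protein alone, and try a 20-sugar fragment at 37 °C. Particles, inhibition in the cold and no boost from the fragment together point to aggregate endocytosis.

4. Test dependence directly with heparinases.

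Then choose the library and screen without heparin. If you care about delivery to the nucleus, sort on a transcriptional reporter, since total brightness includes endosomes.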